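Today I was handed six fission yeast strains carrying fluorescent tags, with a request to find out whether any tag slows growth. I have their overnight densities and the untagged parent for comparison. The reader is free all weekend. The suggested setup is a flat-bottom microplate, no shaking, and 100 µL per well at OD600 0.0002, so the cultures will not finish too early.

A quick run could blame a tag for a delay caused by where the cells landed. So few cells would settle far apart and grow into little colonies. A well whose colonies lie mostly outside the light path would look slow, however accurately I dispensed it. Similar founder numbers do not ensure similar readings.

I would rather finish early and have a continuous sheet of cells. My first choice is log-phase culture at a final OD600 of 0.01, calculated from the spectrophotometer. I will also double the volume to 200 µL to discourage mounding, and take readings half-hourly. Turning on the shaker is no sure rescue, as it can make clumps.

I cannot assume those numbers suit fission yeast on our instrument, so this weekend goes to the parent at 0.005, 0.01, 0.02 and 0.04, in four wells each. After roughly a day I will look for bare floor between colonies. The tagged strains will then go in at the lowest density where the sheet is even and replicate traces coincide.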